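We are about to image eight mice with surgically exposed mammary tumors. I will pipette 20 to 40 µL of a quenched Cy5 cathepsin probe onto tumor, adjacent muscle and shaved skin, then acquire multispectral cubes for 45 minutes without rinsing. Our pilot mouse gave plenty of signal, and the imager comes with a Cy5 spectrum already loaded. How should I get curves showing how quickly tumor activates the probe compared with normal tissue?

Replace the supplied spectrum with two that you measure on tissue, one for intact probe and one for activated probe. Quenched probe still glows, sometimes with a shifted spectrum. A lone Cy5 entry assigns most of that light to activation, raising muscle's signal and shrinking tumor contrast. Subtracting the first frame removes only a constant, so later pooling overstates activation, while drainage or consumption understates it.

1. Fix the acquisition settings throughout. Steps of 10 nm from 630 to 850 nm are a reasonable choice.
2. Before dosing each mouse, take a cube and extract its autofluorescence and the bare stage spectrum.
3. Immediately after dosing, record the intact reference on skin, and compare it with probe in a tube. Avoid tumor, which can begin activating within a minute.
4. Record the activated reference over tumor at its maximum, around 30 minutes. Tissue captures binding and optical effects that purified enzyme may miss.
5. Subtract the matching autofluorescence from both probe references.
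6. After the run, hold the library fixed and fit every cube with nonnegative weights: I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).
7. Sum only the activated component in each treated region and subtract its pre-probe value. Divide by area and, since yours varies, by volume. Plot this against time.

Before interpreting the curves, confirm that the peak-normalized probe spectra differ by more than replicates do. Skin should appear in the intact channel, with little activated signal as tumor rises. Include an inhibitor control, since solvent and concentration also shift spectra. Analyze any rinsed specimens separately, as washing can remove roughly half the signal.

Evidence for the shift is narrow, and the advantage over baseline subtraction is unmeasured. Fit with and without Intact to see how much it matters. If the spectra are indistinguishable or their weights seesaw, return to one dye spectrum with baseline subtraction and the inhibitor control.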